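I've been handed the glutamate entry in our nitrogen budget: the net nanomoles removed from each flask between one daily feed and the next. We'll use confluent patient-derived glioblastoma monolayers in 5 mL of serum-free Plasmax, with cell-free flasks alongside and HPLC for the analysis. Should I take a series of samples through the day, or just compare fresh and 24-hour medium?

Two readings a day apart can hide a process that finishes early. That misleads whenever the answer depends on speed or duration. Cells like ours can clear the medium's roughly 100 µM glutamate in three hours and have next to none for 21, so an uptake rate needs early samples. Other groups' findings are mixed, and I'd check that time course before ever quoting a rate.

But the budget asks for an amount. Net removal is what went in minus what came out, whether it took three hours or twenty. If that equals the whole supply, the whole supply is the correct entry, and intermediate points couldn't change it.

I'll compare fresh and 24-hour medium, convert concentrations to nanomoles using the volumes, and correct for the cell-free flasks.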